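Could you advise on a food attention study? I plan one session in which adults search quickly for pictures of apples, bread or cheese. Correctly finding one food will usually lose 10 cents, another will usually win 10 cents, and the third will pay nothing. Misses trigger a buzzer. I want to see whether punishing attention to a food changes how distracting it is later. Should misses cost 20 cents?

No. That charge makes finding the losing food profitable, so you would be rewarding attention to it. In one-session speeded color search with 10-cent stakes and negative feedback, people get about two-thirds of losing targets right despite free misses, with a late decline. Food pictures could behave differently, so pilot the whole training with free misses, always showing the food with the fewest correct responses. Plot each person's accuracy and timeouts by food and block, and ask which food lost money. Proceed if people keep responding and their behavior or answers show learning.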